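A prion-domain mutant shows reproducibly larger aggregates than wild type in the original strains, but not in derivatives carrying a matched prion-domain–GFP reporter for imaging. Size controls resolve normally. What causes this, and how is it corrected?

Most likely, the reporter is changing the aggregates. Prion-domain fusions co-assemble with the full-length protein, adding both subunits and bulky GFP, which can alter polymer growth and chaperone-driven fragmentation enough to hide a difference. With Sup35, a tagged fragment can do this even at single copy, under the native promoter and carrying the matching mutation. It may recruit chaperones more readily and so offset a fragmentation defect, but that is unproven.

The quickest test is to remove the reporter, then run several isolates beside the originals and reporter strains on one gel. Include empty-vector controls if it is plasmid-borne, and probe for the native protein.

- If the difference returns, the reporter was masking it. Measure size in reporter-free strains. If you need a tag, use full-length protein carrying the matching mutation (in Sup35, a small epitope between the M and C domains works). Alternatively, image separate cultures after a brief reporter pulse from an inducible promoter, starting with one to two hours.
- If it stays absent, the derivatives may have acquired a different prion variant, through reporter expression or colony picking. Rebuild from the original stocks and compare at least three independent isolates.
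- If empty vector also removes it, suspect selective medium or growth conditions. Use the same medium throughout and harvest at matched log-phase densities.

Check which strain moved, since wild-type aggregates getting larger would suggest a different mechanism from mutant aggregates getting smaller.

Before relying on the imaging, run the tagged or pulsed pair beside the originals and confirm that the difference keeps its direction and approximate size. If neither approach preserves it, use immunofluorescence on the original strains. Either way, keep the gel as your size measurement, because fluorescent foci are clusters of many polymers.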